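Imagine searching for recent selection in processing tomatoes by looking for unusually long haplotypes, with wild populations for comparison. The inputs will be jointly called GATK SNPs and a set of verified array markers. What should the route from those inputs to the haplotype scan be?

False SNPs can break up haplotypes, so the scan depends on filtering. Recalibration filters by resemblance to training markers, yet verified markers can themselves be poorly sequenced. Hence, screen them first, removing those with QD < 2, FS > 60, MQ < 40 or SOR > 3 in your calls. Use the survivors as training and truth at a 95% prior. Where methods disagree, in one tomato region at least, this brings linkage disequilibrium closer to a hard-filtered benchmark than unscreened training does. Apply that model to the raw calls and scan the passing SNPs.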